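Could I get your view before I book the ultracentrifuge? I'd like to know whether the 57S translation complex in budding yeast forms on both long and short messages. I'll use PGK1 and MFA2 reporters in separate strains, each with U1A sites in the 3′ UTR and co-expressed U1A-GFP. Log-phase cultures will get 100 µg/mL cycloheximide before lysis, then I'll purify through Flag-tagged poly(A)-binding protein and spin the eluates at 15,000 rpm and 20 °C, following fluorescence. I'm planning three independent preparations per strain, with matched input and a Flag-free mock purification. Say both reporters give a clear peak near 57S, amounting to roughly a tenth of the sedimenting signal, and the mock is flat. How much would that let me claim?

I'll start with whether the two messages should sediment together. PGK1 mRNA is roughly 0.5 MDa and MFA2 roughly 0.1 MDa, before tags and bound proteins, against a few MDa for a particle containing a ribosomal subunit. The longer message adds mass but also drag, so I'd expect a shift of perhaps a few S. Both appearing near 57S is reasonable.

Next I'll check the run. At 15,000 rpm and a radius of about 6.5 cm, 57S moves roughly 3 mm per hour and a 77S monosome about 4.5 mm, while free U1A-GFP moves only about 0.2 mm. Those separate well within a couple of hours. Could the label fall off in that time? U1A binds its hairpin with nanomolar or tighter affinity, and any released label would join the slow background. That could reduce the signal, but it is unlikely to create a distinct 57S peak.

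I also wonder whether U1A-GFP could be labelling other RNA, which the Flag-free mock wouldn't reveal. Endogenous messages might outnumber the reporter a hundredfold or more, but U1A prefers its hairpin by several orders of magnitude, and weakly bound protein should mostly wash away. Nonspecific binding would have to supply nearly the whole peak to overturn the reading, which seems unlikely. A strain lacking the U1A sites would confirm that cheaply.

I'd book the centrifuge. That result would support the claim that both a long and a short message occur in poly(A)-binding-protein-associated complexes of about 57S, so the complex isn't restricted to either length. The tenth describes the recovered, sedimenting fluorescence from cycloheximide-treated cells, rather than the fraction of each message in that state in vivo. Two reporters wouldn't establish that all messages behave alike, but they answer the question you asked.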